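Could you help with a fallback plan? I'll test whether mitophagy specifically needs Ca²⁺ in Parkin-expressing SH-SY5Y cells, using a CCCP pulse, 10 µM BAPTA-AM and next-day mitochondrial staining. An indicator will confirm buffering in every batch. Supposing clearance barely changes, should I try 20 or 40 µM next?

Most people would suspect poor loading, but your indicator covers that. What troubles me is raising a blocker's dose until an endpoint moves, when several linked processes can move it. Effects on any of them get attributed to the advertised target. Plant biologists meet this pattern when repeated iodide doses, given to remove peroxide, inexplicably raise superoxide too, leaving petal changes with two possible causes.

Mitochondrial clearance also depends on general autophagy, so you could manufacture a convincing "specific" requirement by stopping all disposal.

In Parkin-expressing RPE1 cells, even 10 µM BAPTA-AM suppresses autophagic flux, while 5 µM inhibits clearance without detectably doing so. Your line may differ, so measure flux before escalating. Test vehicle and 2.5, 5, 10 and 20 µM, with and without CCCP, comparing LC3-II with and without 2 h of 200 nM bafilomycin. Reject any dose that shrinks the bafilomycin-induced increase, however well it preserves mitochondria.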